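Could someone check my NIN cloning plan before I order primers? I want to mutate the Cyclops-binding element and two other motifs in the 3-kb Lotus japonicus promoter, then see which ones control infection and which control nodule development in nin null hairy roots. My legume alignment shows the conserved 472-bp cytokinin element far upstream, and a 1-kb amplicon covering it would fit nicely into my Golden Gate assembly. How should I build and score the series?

Change that amplicon to about 5 kb, because its length can decide your conclusion. The 1-kb piece will give some rescue, so your positive control will look acceptable. However, it has so little capacity to spare that mutating the Cyclops-binding element eliminates nodules along with root hair infection threads. With 5 kb, that mutation still eliminates the threads, but nodules form. Your present design would make the motif look indispensable for organogenesis.

1. Amplify the core with roughly 2.4 kb of native upstream DNA and 2.2 kb of downstream DNA. Fuse this to the 3-kb promoter driving NIN.

2. Check the unmutated construct first, alongside wild-type and empty-vector controls. For each process, divide the number of transgenic root systems showing it by the number examined. Make your three mutations on the fragment closest to wild type for every process. Threads alone are a poor guide, since 1 kb restores them in most root systems while giving infected nodules about half as often as 5 kb.

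3. Inoculate with fluorescent rhizobia, count total and infected nodules, and confirm by sectioning. Total minus infected gives the uninfected nodules, which reveal organogenesis without infection.

4. If any mutation wipes out several processes, try it with a longer enhancer fragment before declaring the motif necessary for them all.

5. Cross-check the infection effects in a mutant background that makes nodules but is defective in infection, if you can get one.

The support for this size is limited to two lengths at one locus in hairy roots, so 5 kb may not be the minimum. The flanks might contribute binding sites or useful spacing, but that is unresolved. Also, test the endogenous site before claiming absolute necessity. Deleting the native Cyclops-binding element reduces root hair infection threads without abolishing them, so even the longer transgene overstates that requirement.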